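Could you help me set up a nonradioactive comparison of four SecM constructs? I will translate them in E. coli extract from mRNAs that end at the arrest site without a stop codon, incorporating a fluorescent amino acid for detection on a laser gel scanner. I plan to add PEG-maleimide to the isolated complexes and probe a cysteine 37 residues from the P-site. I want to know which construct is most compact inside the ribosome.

Most people would run four lanes and choose the one with the smallest shifted fraction. At your position, that can select an extended chain. SecM labelling outside the tunnel tops out at a different level for each construct, sometimes around a quarter for an extended chain against nearly half for a compact one. Those fractions are set before the gel is imaged, so a fluorescence scanner inherits the same problem.

Build the experiment around where labelling is lost along each chain. That is my recommendation, rather than the winner of a formal comparison with single sites.

For each construct, prepare templates with one cysteine at 45, 40, 35, 30, 25 or 20 residues from the P-site, making 24 in all. Keep the same truncation throughout, which also holds any chain that cannot arrest by itself. Add a cysteine-free control and references known to be compact and extended.

Treat the isolated ribosomes on ice with 5 kDa PEG-maleimide at 1 mM. After two hours, stop the reaction with 100 mM DTT for ten minutes. Image the gel and express the shifted band as a fraction of both bands combined.

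Begin with the 45 and 40 variants, side by side in triplicate, and try more distant sites wherever the signal keeps growing. If they all resemble the cysteine-free lane, sort out the reaction first. If all four plateaus coincide well above it, you can simply compare raw labelling near the exit. A spread larger than replicate scatter tells you that you need the whole series, while leaving the source of that spread open.

For the whole series, draw four separate curves and divide each by its own plateau. Read from 45 towards 20, looking for an abrupt, lasting decline. Use 0.5 as a working convention if you need a threshold. Choose as most compact the construct that declines at the greatest distance from the P-site.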